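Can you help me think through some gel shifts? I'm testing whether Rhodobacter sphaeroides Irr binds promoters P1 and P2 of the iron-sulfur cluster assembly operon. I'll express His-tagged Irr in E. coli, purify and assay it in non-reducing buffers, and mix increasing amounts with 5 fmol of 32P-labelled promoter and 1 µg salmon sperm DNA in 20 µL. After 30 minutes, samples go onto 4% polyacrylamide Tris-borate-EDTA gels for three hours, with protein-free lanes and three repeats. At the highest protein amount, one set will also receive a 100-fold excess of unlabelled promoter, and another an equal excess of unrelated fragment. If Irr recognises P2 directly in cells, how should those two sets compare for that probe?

The comparison depends on purified Irr still binding DNA. Could the tag or buffers prevent that? Irr acts when iron is scarce and, unlike classical Fur, needs no iron corepressor, so it is a reasonable protein to handle in air without reductant. A small His tag is also usually tolerated. Nothing here gives a strong reason to expect inactive protein, and direct recognition in cells should carry over to the gel.

Your probe is at 0.25 nM, and each competitor is at 25 nM. Unlabelled P2 carries the same site as the probe and competes for Irr, most completely when active protein is limiting. The unrelated fragment lacks that site and adds only roughly 65 ng of DNA, assuming 200 bp, to the 1 µg of carrier already present.

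With unlabelled P2, the shifted band should therefore weaken markedly or disappear, with label returning to the free-probe position. With the unrelated fragment, the shift should remain about as strong as it is without competitor.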